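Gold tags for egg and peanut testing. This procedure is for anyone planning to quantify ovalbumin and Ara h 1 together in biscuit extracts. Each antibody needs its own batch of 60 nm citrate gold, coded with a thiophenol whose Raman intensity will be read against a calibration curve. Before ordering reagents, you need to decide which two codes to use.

Use para nitro and cyano thiophenols, selected first for their high Hammett σp and then for their bands.

1. Strike amino, hydroxy and methoxy from the order. These polar electron donors aggregate this gold at about 4 µM in dilute borate, however attractive their spectra. Groups with σp above roughly −0.2 leave new tags dispersed.
2. Confirm spectral separation, because both tags share a well. Nitro gives 1336 cm⁻¹ and cyano gives 2225 cm⁻¹.
3. Add 2 µL of 2 mM reporter in acetonitrile to 1 mL of colloid (2.6 × 10¹⁰ particles/mL) in 2 mM borate, pH 8.5. Vortex and rotate for 5 min.
4. Spin for 10 min at 5,500 rpm, adapted to your rotor. Resuspend in 1 mL of the borate and use immediately, as shelf life is unknown.
5. Food extract may change stability, so compare identically processed cyano, nitro and solvent-only aliquots under assay conditions. Adjust conditions until the last two stay dispersed.
6. If cyano stays red and matches their 539 nm absorbance, attach linker and antibodies, recheck, and calibrate with this pair.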